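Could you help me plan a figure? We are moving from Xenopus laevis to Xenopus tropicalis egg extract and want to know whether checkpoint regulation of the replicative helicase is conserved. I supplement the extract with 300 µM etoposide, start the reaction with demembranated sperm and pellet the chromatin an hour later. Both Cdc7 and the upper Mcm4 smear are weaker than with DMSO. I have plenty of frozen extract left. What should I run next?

Change your order of addition before making replicates. In laevis extract, etoposide that meets decondensing sperm locks topoisomerase II onto the chromatin, leaving undersized nuclei with less Cdc7 regardless of checkpoint activity. Ordinarily there is enough Cdc7 to outrun the PP1 phosphatase that the checkpoint recruits. Your weak smear therefore probably reflects dephosphorylation combined with a kinase deficit created by the protocol.

Findings vary between labs, and you will need to establish whether this applies to tropicalis. I would proceed in this order.

1. Incubate sperm in drug-free extract at 23 °C and follow nuclear formation microscopically. Add etoposide or DMSO once nuclei have formed, before replication gets going. Start from 30 minutes and adjust to your extract. This is the change that matters most.
2. Run additions at 0, 15 and 30 minutes side by side, each with and without 5 mM caffeine. Pellet chromatin at 40, 60 and 90 minutes, always counting from sperm addition.
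3. Record nuclear size and probe for topoisomerase II, Cdc7, Mcm4 and PP1. Late dosing should give full-sized nuclei, less trapped topoisomerase and more Cdc7. Mcm4 may look normal, so confirm checkpoint activation independently, for example through Chk1 phosphorylation.
4. Bisect the Mcm4 band horizontally and express the upper half's signal as a percentage of the total.
5. Score rescue protein by protein. Recovery of Mcm4 without Cdc7 means that only the phosphorylation change requires the checkpoint, and leaves open whether the checkpoint alone could cause it.
6. For your conservation figure, pair 100 µM aphidicolin with the Cdc7 inhibitor PHA-767491, titrated around 0.75 µM for partial inhibition. Look for almost total, caffeine-reversible loss of the smear.
7. Test phosphate removal by adding 50 µM PHA-767491 at 60 minutes and sampling for three minutes. Etoposide should speed the loss. Separately, 1.2 µM inhibitor-2 should restore the smear if PP1 is responsible, although replication should remain blocked.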